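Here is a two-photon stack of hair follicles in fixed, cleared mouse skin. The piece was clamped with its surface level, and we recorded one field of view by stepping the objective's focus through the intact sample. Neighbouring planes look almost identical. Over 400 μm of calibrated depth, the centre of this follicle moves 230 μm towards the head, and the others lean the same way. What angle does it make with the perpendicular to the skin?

Notice that the sample stayed intact while only the focus moved. No blade touched it between planes, and with one field of view, nothing was stitched.

Why does that matter? In serial block-face imaging, you cut between images, and small displacements can add up to a few hundred microns in one direction. The blade's repeated push is the likely cause, though that is unproven, and stitching each plane separately can add more. Everything then seems to lean together. In that setting, you would embed fluorescent spheres spanning several sections and use their centres to recover the plane offsets.

Neither source of displacement exists here, so we read the geometry directly. Mark the follicle's centre in each plane, fit lateral position against depth, and take the arctangent of the slope. For this straight follicle, that is arctan(230/400), about 30° from the perpendicular. Do the same for its neighbours and report the mean and spread. Their shared lean is what you would expect from fur that lies in one direction.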